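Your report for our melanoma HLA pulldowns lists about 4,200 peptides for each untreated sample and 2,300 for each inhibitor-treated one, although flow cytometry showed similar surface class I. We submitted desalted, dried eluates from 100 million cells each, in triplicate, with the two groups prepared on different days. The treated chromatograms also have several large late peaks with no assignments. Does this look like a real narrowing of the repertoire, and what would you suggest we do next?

This looks more like a preparation problem than real narrowing. The late peaks suggest contamination that suppresses peptide signal, and because the groups were prepared on different days, treatment cannot be separated from batch. Similar surface staining does not exclude a repertoire change, however.

The spectra under those peaks are the quickest way to distinguish the causes:

- Detergent or polymer is likeliest, often giving ladders spaced by 44 Da. These elute from C18 with the peptides, so desalting again is unlikely to help. Add detergent-free washes, transfer the beads to a fresh tube before elution, and use fresh solvents.
- Highly charged envelopes indicate protein, usually beta-2-microglobulin. Elute from C18 with only 25 to 30% acetonitrile, at the cost of some hydrophobic peptides.
- A few discrete ions could be the inhibitor or its metabolites. Send us its name so we can check, and wash cells thoroughly at harvest.

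We should also compare shared peptides across the gradient. Losses concentrated near the late peaks suggest suppression, uniform losses suggest poor recovery, and allele-specific or motif-specific changes would make biology more plausible.

Any remaining material may benefit from cation-exchange cleanup or a hydrophilic interaction (HILIC) tip, which holds peptides in 90% acetonitrile with 20 mM ammonium formate (pH 3) while polymers and detergents largely wash through. Elute it with 50% acetonitrile in 0.2% acetic acid. Check the gain on one aliquot, then clean both groups alike.

A conclusion still needs a repeat. Prepare at least three replicates per group side by side, with matched viable cell counts, a blank pulldown and labelled peptide standards, for injection in randomised order. Send one pair first so we can check it is clean, and keep lysate and flow-through for a class I blot.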